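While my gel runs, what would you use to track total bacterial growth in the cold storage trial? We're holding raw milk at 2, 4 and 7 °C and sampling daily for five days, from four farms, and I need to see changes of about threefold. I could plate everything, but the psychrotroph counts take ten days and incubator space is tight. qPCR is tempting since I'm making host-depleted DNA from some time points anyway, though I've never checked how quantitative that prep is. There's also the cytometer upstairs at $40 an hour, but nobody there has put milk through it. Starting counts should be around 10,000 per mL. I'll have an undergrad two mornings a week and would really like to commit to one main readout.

I'd plate, using drop counts on milk plate count agar at 21 °C, read at about 48 hours. Most psychrotrophs grow well there, so a steady room can replace the incubator.

- Spot triplicate 10 µL drops of four tenfold dilutions per plate, starting from neat and shifting upward as counts rise. That's 12 plates daily, or 24 in duplicate.
- Vortex hard and count at least 50 colonies per sample, which comfortably resolves threefold changes. Check at 24 hours for merging colonies.
- Have your undergrad pour plates and fill dilution tubes.

Host depletion loses bacteria unevenly, and cytometry needs milk-specific development and struggles at your starting counts. Freeze 1 mL of untreated milk per time point so that qPCR remains a fallback.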